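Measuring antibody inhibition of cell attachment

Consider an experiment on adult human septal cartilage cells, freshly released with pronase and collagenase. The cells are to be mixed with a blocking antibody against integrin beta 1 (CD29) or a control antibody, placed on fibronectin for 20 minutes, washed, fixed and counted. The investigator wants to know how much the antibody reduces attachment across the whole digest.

The essential step is to divide one cell suspension between the antibody treatments and give every well identical timing and washing. Uneven washing removes different numbers of cells and can imitate inhibition.

The same incubation needs more scrutiny when it is used to isolate septal progenitors. About half the digest attaches, and stem cell markers subsequently rise with or without selection. Because laboratories obtain mixed results from that application, its users should check performance against donor-matched unsorted cultures. Here, however, attachment itself is the outcome. Nothing depends on whether the bound cells are progenitors, so the standard adhesion assay is appropriate.

1. Coat replicate wells with fibronectin and block them with BSA. Prepare wells with BSA alone to measure background sticking.

2. Wash the digestion enzymes away, count viable cells, and resuspend them in serum-free medium containing calcium and magnesium. Integrins need divalent cations, and serum would introduce other adhesive proteins.

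3. Preincubate equal portions with blocking antibody, an isotype control at the same concentration, or no antibody. Follow the supplier's blocking conditions, and confirm that viability remains comparable.

4. Add equal cell numbers to the wells and incubate for 20 minutes at 37 °C, staggering additions if necessary to keep the timing exact.

5. Wash gently, fix, stain the nuclei and count the same area in each well. Check that control attachment on fibronectin clearly exceeds background, and that the isotype control resembles the untreated sample.

6. Subtract the corresponding BSA count from each fibronectin count. Calculate percentage inhibition as 100 × (1 − corrected blocking-antibody count / corrected isotype count).

7. Repeat with independent donors, treating each donor as one biological replicate.

Plentiful attachment in control wells is useful, since it leaves room to see a reduction. Run the assay as designed and report the percentage inhibition with its variation between donors.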